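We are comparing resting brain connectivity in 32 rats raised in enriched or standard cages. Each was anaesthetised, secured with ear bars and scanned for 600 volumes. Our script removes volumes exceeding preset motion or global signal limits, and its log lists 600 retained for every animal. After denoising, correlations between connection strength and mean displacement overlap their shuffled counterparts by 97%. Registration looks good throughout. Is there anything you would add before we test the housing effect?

A hurried review would wrongly call your check incomplete just because the script has a scrubbing step. That objection applies when subjects lose different amounts of data. Connectivity can then track the loss while appearing unrelated to motion in the surviving frames, so removed counts and retained proportions need testing too. Your log shows that no rat lost a volume. Both quantities are constant, and mean displacement describes each entire scan. Keep the check you have, report its result along with the complete retention, and proceed to the housing comparison.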